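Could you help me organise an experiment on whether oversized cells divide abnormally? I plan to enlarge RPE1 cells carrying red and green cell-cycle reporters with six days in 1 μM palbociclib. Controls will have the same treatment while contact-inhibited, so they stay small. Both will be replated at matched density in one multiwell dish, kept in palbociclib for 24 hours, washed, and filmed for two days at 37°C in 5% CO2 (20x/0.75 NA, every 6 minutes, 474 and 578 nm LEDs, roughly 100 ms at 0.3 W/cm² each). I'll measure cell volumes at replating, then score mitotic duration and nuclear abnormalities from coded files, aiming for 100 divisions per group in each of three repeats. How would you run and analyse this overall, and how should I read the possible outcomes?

Excitation light also generates oxidants through reporters and medium components. Here each channel delivers about 0.03 J/cm² per frame, totalling roughly 14 J/cm² over two days. That is gentle, widely spaced exposure shared by both groups, so it is unlikely to create a substantial difference. An unfilmed well fixed at the end provides an easy check.

Palbociclib also imposes a prolonged arrest, but both groups share its duration and washout. Confluence adds its own quiescent state, although matched replating and 24 hours of recovery should reduce that difference without letting controls catch up in size.

The experiment can run as planned. Confirm the volume difference, wash identically, humidify the chamber and interleave fields. Use the reporters for cell-cycle entry and transmitted light for rounding to anaphase, adding a final DNA stain because these reporters typically fade after division. Score first divisions separately, record cells that never divide or fail mitosis, and compare median duration and abnormality frequency within each repeat.

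Longer mitoses and more micronuclei or fragmented nuclei in enlarged cells would support excess growth impairing division, possibly through preceding replication problems. Similarly low rates would argue against that among cells that divide, while similarly high rates would implicate shared treatment. Fewer divisions alone would indicate a block before mitosis.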